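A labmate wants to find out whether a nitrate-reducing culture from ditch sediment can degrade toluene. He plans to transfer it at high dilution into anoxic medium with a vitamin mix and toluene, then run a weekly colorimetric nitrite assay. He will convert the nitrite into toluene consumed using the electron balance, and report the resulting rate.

Nitrite cannot show which donor was oxidized. One heavily diluted benzene enrichment in vitamin-supplemented medium grows and makes roughly 0.5 mM nitrite before consuming any benzene. That pattern is unproven for a toluene culture, but it could give him a rate for untouched substrate.

He should start with toluene-free bottles containing the same inoculum and medium, treating a similar nitrite rise as background. The conversion is reasonable only if toluene proves the sole significant donor and reduction stops at nitrite. For now, he should measure toluene by gas chromatography and report that rate.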